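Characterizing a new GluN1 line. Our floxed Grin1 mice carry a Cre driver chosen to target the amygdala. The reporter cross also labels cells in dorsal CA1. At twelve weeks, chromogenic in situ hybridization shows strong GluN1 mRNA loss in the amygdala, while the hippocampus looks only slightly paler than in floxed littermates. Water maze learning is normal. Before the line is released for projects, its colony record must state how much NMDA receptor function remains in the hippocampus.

Score individual neurons for NMDA currents before recording the hippocampus as spared. Where Cre is active, roughly half the neurons can lack these currents despite nearly normal staining and behavior. Deletion happens cell by cell, the stain is nonlinear, and expressing cells probably hide their negative neighbors. Those remaining cells may also suffice for the maze.

1. Sample each relevant reporter-labeled subfield and layer at twelve weeks, using several mutants and floxed controls. Loss can differ sharply between layers. The reporter only shows where to look, since it needs one recombination event and a knockout needs two.
2. Record spontaneous excitatory currents near −77 mV in magnesium-free solution with 15 µM glycine and GABA receptor blockers. These conditions let NMDA receptors conduct and remove inhibitory events.
3. Add 20 µM NBQX to block AMPA receptors. A cell is positive if slow events persist and are then abolished by 50 µM D-AP5. It is negative if it had only fast events that NBQX eliminates.
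4. Confirm that essentially all control cells are positive and that negative cells had clear events beforehand, so that poor recordings are not counted as deletion. The twenty largest events over two minutes should rise and decay faster in negative cells.
5. Report negative cells over cells tested, the animal count, and an exact binomial interval, allowing for clustering within mice. Averaged currents cannot separate complete loss in some cells from partial loss in all. A margin d needs about 3.84p(1−p)/d² independent cells, where p is the expected negative fraction.

The figure of one half rests on thin evidence and does not predict this line's value. The assay also covers only synaptic receptors. Until recordings exist, enter: "Hippocampal GluN1 signal is slightly reduced, consistent with mosaic deletion. Many CA1 neurons may lack functional NMDA receptors, which has not been tested." List maze performance separately.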